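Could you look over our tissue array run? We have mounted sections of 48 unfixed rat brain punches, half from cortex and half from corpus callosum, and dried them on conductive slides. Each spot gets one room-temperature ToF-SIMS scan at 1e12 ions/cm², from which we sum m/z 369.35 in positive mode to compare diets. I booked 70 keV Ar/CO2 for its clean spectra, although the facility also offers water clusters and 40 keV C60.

Half your punches are grey matter, where Ar/CO2 can return hardly any cholesterol signal. An array has the same difficulty as a whole section, with less anatomy to warn you. Clean spectra show that little breaks apart, but your sums also depend on how much is ejected and ionised. Under your conditions, the harsher C60 beam should deliver more m/z 369 than Ar/CO2.

Change the booking to water, using roughly 20,000 molecules per cluster at 70 keV. It reveals cholesterol in both tissues and seems less affected by the surrounding matrix, which matters when comparing diets.

Before committing the array, scan leftover sections with water and C60 at equal dose. Take about five fresh fields per tissue for each beam, divide counts by dose times area, and average. Do not skip this, because the ranking has little replication behind it, and C60 can be the brightest option in one laboratory yet barely register cortex in another.

If cortical spots look empty under either of the other beams, repeat them with water before blaming the diet.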